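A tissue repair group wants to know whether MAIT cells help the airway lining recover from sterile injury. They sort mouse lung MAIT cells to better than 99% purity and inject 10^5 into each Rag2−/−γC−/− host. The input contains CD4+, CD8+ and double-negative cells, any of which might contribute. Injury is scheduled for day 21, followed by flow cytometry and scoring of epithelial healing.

**What must precede injury?**
Remove stray conventional T cells, which otherwise multiply. Administer anti-CD4 and anti-CD8, each at 0.1 mg intraperitoneally, on days 2 and 5 only.

**Won't that leave just double-negative MAIT cells to do the repairing?**
No. Despite displaying the targets, the graft expands to about its normal frequency and subset balance.

**How should the group confirm this?**
Because supporting data are sparse, they should compare contaminants, MAIT numbers and subsets with and without dosing. Ungrafted mice, with and without antibodies, will show whether treatment itself alters healing.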